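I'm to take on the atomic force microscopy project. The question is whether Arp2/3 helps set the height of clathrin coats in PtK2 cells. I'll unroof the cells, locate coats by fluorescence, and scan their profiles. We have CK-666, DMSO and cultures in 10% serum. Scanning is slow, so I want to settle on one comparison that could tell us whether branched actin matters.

Most people would pipette CK-666 into the growth medium and start scanning. A clear height change would be informative, but identical profiles would leave me stuck. Branched actin can persist in quantity when the drug is given in 2–10% serum, and a more precise height measurement can't fix that.

My one comparison should therefore use starved cells. After attachment, they'll sit for about 18 hours in DMEM with 0.1% fetal bovine serum. Before unroofing, they'll get 4 hours in L-15 with 0.1% serum and either 200 µM CK-666 or DMSO. In PtK2, this drug treatment removes branches from most bottom-surface coats, though not every one, and curved coats become scarce. Starving both groups matters because flat lattices expand a little even with vehicle.

I also need to see the actin itself. Sister coverslips will go for platinum replica electron microscopy, where I'll tally the proportion of coats touching branched networks and skip unbranched filaments. If branches are still widespread, equal heights won't exclude Arp2/3. I'll get that tally first, then commit the scanning time.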